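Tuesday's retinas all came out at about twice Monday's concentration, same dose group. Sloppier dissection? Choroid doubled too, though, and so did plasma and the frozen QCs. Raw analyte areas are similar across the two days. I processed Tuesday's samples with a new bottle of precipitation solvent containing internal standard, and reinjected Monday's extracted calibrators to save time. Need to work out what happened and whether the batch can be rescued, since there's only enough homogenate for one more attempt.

The new internal standard solution is almost certainly the cause, probably at half the old concentration. Tuesday's samples got the new solution while Monday's calibrators contained the old one, so the same analyte signal gave twice the area ratio. Dissection cannot explain doubled plasma and QCs, and the batch is very likely recoverable without using your homogenate.

Compare internal standard areas within Tuesday's run first. The samples and QCs should show about half the area of the reinjected calibrators. If you still have the old solvent, confirm by spiking equal analyte into aliquots from both bottles and injecting each in triplicate. Check the preparation record for a wrong stock or dilution too.

To rescue the batch, I would do the following:

- Keep Tuesday's extracts capped and cold, and save the new bottle exactly as it is.
- Extract fresh calibrators, blanks and QCs with that bottle, using blank matrix and Tuesday's volumes. The internal standard concentration only needs to be the same throughout and give adequate signal.
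- Run these with Tuesday's sample and QC extracts. If Tuesday's QCs return to within 15% of nominal, that supports both the diagnosis and extract stability, and you can report the new results with the reason for reanalysis documented.

If the bottles turn out to match, look at the stored calibrators, comparing their area ratios on Monday and Tuesday. A halved ratio would suggest analyte loss during storage, though this fits poorly with your similar raw areas. A fresh curve fixes that as well.

If there is too little extract to reinject, a correction factor measured between the bottles and verified by the QCs can serve for exploratory work, provided it is labeled as such. For regulated work, or if Tuesday's QCs still fail, use the last homogenate, but only after a fresh curve and QCs have passed on their own.

In future, extract calibrators with every batch and make enough internal standard solution for the whole study, stability permitting.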